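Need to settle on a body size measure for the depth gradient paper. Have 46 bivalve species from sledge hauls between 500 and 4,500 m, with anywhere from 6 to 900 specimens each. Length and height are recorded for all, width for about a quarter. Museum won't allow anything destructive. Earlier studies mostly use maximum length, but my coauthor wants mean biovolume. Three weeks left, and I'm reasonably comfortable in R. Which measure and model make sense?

I'd use the geometric mean of length and height for each specimen, log transformed. It uses all your material and allows for shape better than length alone. Maximum length rises with sample size, so 6 versus 900 specimens would bias it, while biovolume would mean estimating three quarters of your widths.

Fit a mixed model in lme4, splitting depth in kilometres into each species' mean depth and each specimen's deviation from it:

lmer(log_size ~ depth_within + depth_mean + (1 + depth_within | species) + (1 | haul), data = d)

This separates size change within species from replacement by larger or smaller species, handles the unequal numbers, and recognises that specimens from one haul aren't independent. If the fit is singular, drop the slope and intercept correlation first, then the random slope if necessary.

For your coauthor, calculate ellipsoid volume where you have widths and check how closely it tracks your measure on log scales. Biovolume would be the better main measure if your argument were about biomass or energy use. For comparison with earlier studies, add a supplementary analysis of maximum length per species, with log sample size as a covariate. Call it maximum observed length, since sledges skim the surface and may miss the largest individuals of burrowers such as thyasirids, even in big samples.

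Check first that mesh size was the same across hauls, since a difference can mimic a depth trend. If it varied, exclude shells small enough to pass through the coarsest mesh.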